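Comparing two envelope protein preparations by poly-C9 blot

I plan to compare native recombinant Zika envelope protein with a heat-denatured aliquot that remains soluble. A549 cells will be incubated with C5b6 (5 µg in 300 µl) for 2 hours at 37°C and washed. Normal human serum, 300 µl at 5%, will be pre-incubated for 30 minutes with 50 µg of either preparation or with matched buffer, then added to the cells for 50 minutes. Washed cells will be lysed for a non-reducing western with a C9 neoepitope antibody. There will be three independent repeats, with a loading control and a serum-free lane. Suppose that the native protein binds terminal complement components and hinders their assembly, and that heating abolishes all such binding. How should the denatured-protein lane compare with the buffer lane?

Cell-associated C5b6 recruits C7, C8 and then multiple copies of C9 from serum. Polymerised C9 resists SDS and exposes a neoepitope, so it appears as a high-molecular-weight band that reports terminal complex assembly on the washed cells. A protein that binds these components during pre-incubation leaves less available for assembly and weakens the band.

If heating abolishes that binding, C7, C8 and C9 remain as available as they are with buffer. The denatured-protein lane should therefore show about the same poly-C9 signal as the buffer lane, after normalising to the loading control. The native-protein lane should be weaker than both, and the serum-free lane should have essentially no poly-C9.

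Could the added protein interfere through sheer bulk? It amounts to about 0.17 mg/ml, against roughly 3 to 4 mg/ml of protein already in 5% serum. That is a small addition, and it stays soluble, so there is no precipitate to carry complement down. Across your three repeats, expect a denatured-to-buffer ratio near one, within ordinary blot variation.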